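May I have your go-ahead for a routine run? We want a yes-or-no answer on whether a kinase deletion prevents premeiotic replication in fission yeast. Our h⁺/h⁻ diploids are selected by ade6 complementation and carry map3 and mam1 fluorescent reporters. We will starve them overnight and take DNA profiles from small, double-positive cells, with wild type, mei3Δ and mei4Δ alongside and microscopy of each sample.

Selecting for diploidy alone leaves room for cells that cannot do what you are measuring, and these distort a result whenever they are pooled with the rest. In ade6 diploids, probably because of mat1 switching, some cells express one mating type and should mimic a block at 2C, while others mate and inflate the higher peaks. Whole-population profiles therefore call for nonswitching H1Δ17 parents and double antibiotic selection.

Your profiles, though, come only from small cells with both reporters active. The size limit excludes mated cells and clumps, and the fluorescence requirement excludes single-type cells. Analysed this way, conventional diploids give the same qualitative conclusions as nonswitching ones, and a qualitative conclusion is all you want. Run it with the strains you have.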